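On a quick reading, I would have called that antibody human-specific. After pre-incubation on ice, it blocks the human cell-death protein BAK and seems to ignore the mouse version. Yet it blocks mouse BAK too after a warm pre-incubation. It binds that protein more slowly, possibly because a loop must move aside.

My other reading concerned grid cells, neurons whose joint activity traces a doughnut shape. Keep only the busiest moments, and recordings show the shape better than simulations without rhythms. Sample randomly, and the order flips, probably because busy moments are reliable in recordings but noisy in those simulations.

Both times, identical treatment happens to suit one contender. Now to my own job.

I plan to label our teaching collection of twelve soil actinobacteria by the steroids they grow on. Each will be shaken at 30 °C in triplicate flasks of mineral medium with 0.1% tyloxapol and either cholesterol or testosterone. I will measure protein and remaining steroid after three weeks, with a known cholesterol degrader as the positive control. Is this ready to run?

I have twenty-four different pairings and one way of presenting the food, so any pairing that it suits badly will look incapable. Tyloxapol is my ice bucket, or my sampling rule. My positive control, like human BAK, vouches only for itself. I could end up labelling real degraders as inactive.

The reading can't tell me what to substitute. It is simply known that some strain–steroid pairs need tyloxapol, some need methyl-β-cyclodextrin, and some need neither, for reasons not established. Neither water solubility nor growth on the other steroid predicts which.

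So I will amend the plan. Every negative gets retested without carrier and with 1% methyl-β-cyclodextrin, after I check tolerance of both carriers on a known substrate. Each condition gets an inoculated steroid-free control and an uninoculated steroid control. Reproducible net growth with steroid removal in any one condition earns a positive label.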